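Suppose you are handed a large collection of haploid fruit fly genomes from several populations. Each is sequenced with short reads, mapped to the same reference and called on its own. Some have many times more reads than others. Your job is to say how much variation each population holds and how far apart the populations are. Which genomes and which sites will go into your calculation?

Most of you will want to use only the sites called in everybody. It sounds fair, but the sites with gaps are disproportionately the variable ones. Demand a call from every genome in a large panel and you throw away most of the variation, and every fly's closest relative becomes the reference. Allowing one missing call still loses variation.

You were right to worry about depth, because shallow genomes do look too similar to the others. The strict filter even weakens that trend, which is why it fools people. The graph improves while the bias grows.

So mask each genome separately for quality. For each pair, divide the differences by all the sites called in both, counting invariant sites too. Plot within-population distance and distance to the reference against depth, once with the filter and once without. If filtering lowers diversity or moves genomes toward the reference, abandon it. If unfiltered distance climbs with depth, keep the genomes beyond where it levels off, replot, and weigh the remaining slope against the population differences you mean to report.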